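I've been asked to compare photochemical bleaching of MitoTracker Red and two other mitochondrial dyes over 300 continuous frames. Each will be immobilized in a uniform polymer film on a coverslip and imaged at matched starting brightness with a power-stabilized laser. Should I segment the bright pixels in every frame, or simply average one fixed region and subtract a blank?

Laser drift is the obvious worry, but the power is stabilized.

A broad average does ignore where the label sits, which matters whenever signal can travel and persist. Grafted citrus stems can test positive for bacteria without transmitting infection, probably because imported and dead cells register too. In living cells, illuminated mitochondria can similarly spill dye into the endoplasmic reticulum, propping up the whole-cell curve.

But that requires mobile dye and a compartment to receive it. My films offer neither, so fading will reflect bleaching. Segmentation would merely carve a uniform field along its noise.

I'll use the fixed region, keep it the same size for every dye, subtract a dye-free film, and compare the curves after normalizing each to its first frame.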